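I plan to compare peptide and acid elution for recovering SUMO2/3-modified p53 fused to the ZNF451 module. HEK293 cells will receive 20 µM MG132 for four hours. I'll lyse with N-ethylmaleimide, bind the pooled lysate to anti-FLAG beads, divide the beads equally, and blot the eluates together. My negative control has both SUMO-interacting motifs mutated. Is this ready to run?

Your drug lets other proteins hoard something the target needs, which can depress a signal. Similarly, a mutant of the immune sensor RIG-I recovers little stimulatory RNA, probably because host RNA fills it. Here MG132 can lower the fusion's modification, probably by exhausting free SUMO2/3. Findings vary between labs, so anyone seeking maximum signal should omit it unless a vehicle comparison shows a benefit.

To distort your ranking, however, that loss would have to differ between the samples. Yours come from one batch of beads, so both elutions start with identical material.

Go ahead as written, and choose the method that releases more modified fusion. Keep the double mutant too, since a module with only one motif mutated can remain active in cells.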